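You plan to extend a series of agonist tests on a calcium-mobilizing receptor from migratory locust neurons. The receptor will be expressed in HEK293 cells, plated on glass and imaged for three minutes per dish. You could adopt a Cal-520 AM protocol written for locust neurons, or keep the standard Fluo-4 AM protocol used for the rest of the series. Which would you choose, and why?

Model answer: Using a familiar indicator for an unfamiliar animal invites caution, because cells that shift it out of the cytosol will appear less responsive than they are. Cultured locust neurons trap and export several common AM dyes, which is why work on them begins with Cal-520 AM, checked by ionophore.

Such losses depend on the transport machinery of the cell holding the dye. Here the locust contributes only a receptor. The cells are a human line in which Fluo-4 AM routinely reports calcium over a few minutes. Switching would solve no problem and would complicate comparison across the series. I would keep Fluo-4 AM and load as usual.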